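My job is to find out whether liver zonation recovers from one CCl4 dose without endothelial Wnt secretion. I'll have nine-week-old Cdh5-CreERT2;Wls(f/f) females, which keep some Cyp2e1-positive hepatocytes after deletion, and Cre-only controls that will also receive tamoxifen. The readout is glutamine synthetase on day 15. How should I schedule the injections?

Tamoxifen can affect the liver, but both groups get it.

I'm tempted to think any order will do, since the CCl4-activating enzyme remains. But seeing one component flatters a process that can fail elsewhere. Some Pseudomonas mutants clear milk agar convincingly, yet grow poorly on milk protein for want of a second enzyme. Cyp2e1 could similarly promise necrosis that never comes, and I'd mistake the effects of deletion alone for failed repair.

In fact, deleting endothelial Wls two weeks ahead can prevent visible damage. Other zonation mutants still get injured, so only measurement settles it for a given genotype. I'll inject CCl4 on day 0, then tamoxifen on three consecutive days, keeping mice of both genotypes without CCl4 as baselines. Before interpreting day 15, I'll require similar ALT/AST rises on day 2, backed by histology on days 3–5.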